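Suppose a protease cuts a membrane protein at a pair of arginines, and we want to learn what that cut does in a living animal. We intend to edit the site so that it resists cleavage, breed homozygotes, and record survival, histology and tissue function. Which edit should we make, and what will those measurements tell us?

A knock-in's phenotype reflects both the cleavage removed and anything else the new residues do to the protein. Comparison with wild type reveals only their combined effect.

It follows that each extra substitution is another chance to lose function. Abundance and localization checks catch only gross defects: mouse EpCAM R80A/R81A passes both, yet homozygotes die at two to three weeks, much like nulls. Changing Arg80 alone to glutamine or leucine blocks most excess cleavage and gives milder, later disease. The reason is unsettled, as is how far this extends to other substrates.

So begin with one substitution at P1, just before the cut. Co-express it with the protease and blot beside wild type, changing the neighbor conservatively only if cutting remains easy.

Next, interpretation needs two references besides wild-type littermates. A substrate knockout shows loss of the protein, and a protease knockout shows loss of the enzyme. Confirm that your measurements separate them, then place your homozygotes against both. Blot tissue too, since cells can overstate resistance. Carry the allele into rescue crosses only if it is distinct from the substrate knockout.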